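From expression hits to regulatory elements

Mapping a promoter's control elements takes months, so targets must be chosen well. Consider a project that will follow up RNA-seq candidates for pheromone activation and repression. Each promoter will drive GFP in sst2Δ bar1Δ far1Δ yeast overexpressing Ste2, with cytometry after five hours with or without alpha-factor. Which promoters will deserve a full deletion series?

Selection on raw brightness can send the project after elements that do not exist. Alpha-factor increases GFP per cell up to roughly fourfold in this strain even from constitutive promoters, so an unregulated candidate can look activated and a repressed one unchanged. Assay a matched constitutive fusion in parallel. If its background-subtracted signal goes up, try expressing each cell's fluorescence per unit of side scatter, and see whether the control's treated-to-untreated ratio settles near one. Commit to deletions for candidates that differ from the control, confirming small differences by reporter mRNA first.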